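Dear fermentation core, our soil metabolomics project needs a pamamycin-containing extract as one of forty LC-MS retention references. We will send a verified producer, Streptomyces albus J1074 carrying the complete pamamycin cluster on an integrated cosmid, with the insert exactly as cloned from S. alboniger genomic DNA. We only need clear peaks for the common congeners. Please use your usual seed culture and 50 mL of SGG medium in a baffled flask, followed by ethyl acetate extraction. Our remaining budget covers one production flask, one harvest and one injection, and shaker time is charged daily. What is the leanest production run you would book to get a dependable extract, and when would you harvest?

With a single injection, we should think about what could leave us looking at an empty chromatogram. A silent or incomplete cluster would do it, but this strain is a verified producer with the whole cluster. Cosmid loss is unlikely because it is integrated. Self-poisoning deserves a thought, since pamamycins are antibacterial, but the unaltered insert keeps its native regulation and export functions, and nobody has forced expression beyond what the strain already tolerates.

Harvesting too early is a more credible route to weak peaks. From a vigorous seed, J1074 grows quickly in SGG, and we would expect product by the second day. But a slow start could leave a 48-hour culture thin, and we cannot repeat it. A third day gives us useful margin. A fourth or fifth might add material, but these tertiary amines ionize very well in positive electrospray, and we need only retention times for the common congeners. Shifts in their relative abundance with culture age would not move those times.

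We could also make the compounds and then throw them away. Pamamycins are lipophilic, and a substantial share can stay with the mycelium, so clarified supernatant could give a weak extract from a perfectly good culture. Shaking the whole broth with ethyl acetate covers that at no extra cost. Host metabolites will come along too, but the homologous series, spaced by 14 mass units around the protonated ion at m/z 608, should be easy to recognize without a control flask.

We would book the usual seed culture and one 50 mL SGG baffled flask for three days of production under standard conditions. Harvest 72 hours after inoculation and extract the whole broth, mycelium included, with ethyl acetate. We are fairly confident this will give clear peaks for the common congeners in one injection.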